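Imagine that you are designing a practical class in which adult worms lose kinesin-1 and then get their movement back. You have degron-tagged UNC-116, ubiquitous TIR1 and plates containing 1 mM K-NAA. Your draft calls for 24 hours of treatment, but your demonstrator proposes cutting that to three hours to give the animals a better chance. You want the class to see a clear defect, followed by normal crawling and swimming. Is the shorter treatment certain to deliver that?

Try the shorter pulse, but pilot it first, because no, it is not certain. After a full day of auxin, hardly any motor returns. Even after ten hours, swimming can look fine at removal and then fail while crawling recovers. Three hours allows partial protein recovery, but may end before there is a defect to see. So blot the motor and score both behaviours at removal and 24 and 48 hours later, beside age-matched untreated and pulsed TIR1-only worms. Adopt the protocol only if a defect appears and both behaviours finish at control levels.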